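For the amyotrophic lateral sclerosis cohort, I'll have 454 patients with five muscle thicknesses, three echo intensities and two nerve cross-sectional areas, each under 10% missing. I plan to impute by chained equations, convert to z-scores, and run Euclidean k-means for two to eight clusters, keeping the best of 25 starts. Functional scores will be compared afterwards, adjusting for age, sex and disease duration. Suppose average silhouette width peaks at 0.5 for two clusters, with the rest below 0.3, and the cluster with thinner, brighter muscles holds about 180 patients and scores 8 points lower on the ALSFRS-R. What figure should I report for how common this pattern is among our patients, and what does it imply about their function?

The proportion is 180 of 454, or about 40%, but its meaning depends on whether the cluster is a recognisable group. K-means will divide even a smooth severity gradient, making the proportion depend on an arbitrary boundary. Here, however, a silhouette of 0.5 across ten variables is substantial. A single gradient would need very strongly correlated measurements to reach it, and would usually score fairly well with three clusters too. The fall below 0.3 favours real separation, which a plot along the axis joining the centroids can confirm.

Sex and age could also contribute, since women and older patients tend to have thinner, brighter muscles, and later adjustment does not change cluster membership. Yet this silhouette would require roughly two within-group standard deviations of separation across most measurements, more than demographics are likely to supply. Imputation could sharpen the grouping slightly, but with under 10% missing per variable it should mainly affect borderline patients.

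The figure to report is about 40% of this cohort, with an approximate 95% confidence interval of 35 to 44%, which excludes uncertainty in cluster assignment. These patients have substantially worse function, averaging 8 points lower on the 48-point ALSFRS-R. The difference should be reported with its confidence interval after the planned adjustment. If 8 points is the adjusted estimate, the deficit goes beyond that explained by age, sex and duration in the model. This identifies a more impaired group at the time of scanning, without establishing a separate disease mechanism or future rate of decline.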